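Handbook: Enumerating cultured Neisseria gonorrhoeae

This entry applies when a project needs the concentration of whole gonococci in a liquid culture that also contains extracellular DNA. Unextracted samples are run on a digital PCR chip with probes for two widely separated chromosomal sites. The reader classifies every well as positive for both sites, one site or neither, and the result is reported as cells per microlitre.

A cell reliably puts both targets in one well only if it is still whole when partitioned. PCR reagents can lyse gonococci, so combining sample and master mix in a tube can turn cells into scattered DNA. Adding cells last merely shortens the contact. The order of steps 4 to 6 therefore matters most.

1. Select a chip that accepts successive additions, such as a suction-loaded dead-end array. Test it first, because the second liquid must not flush out the first.
2. Make PCR mix without cells, strong enough to end up near 1x in the wells.
3. Dilute the culture in fresh Graver-Wade medium, which suits both the cells and PCR. Aim for 0.1 cells per well so that few share.
4. Load the suspension by itself, confining the cells while they are intact. For 2,000 wells totalling 12 µL, use 2.5 µL holding about 250 colony-forming units.
5. Follow with 8 µL of PCR mix containing 5 µL of 2x master mix. Any cell that now lyses leaves both targets in its own well.
6. Seal with oil at once to isolate the wells. Cycle with an initial 10 minutes at 95°C.
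7. Calculate cells per well as ln[q0/(qA × qB)], which discounts chance pairings. Here qA and qB are the fractions negative for each target, and q0 is the double-negative fraction. Multiply by the well count and dilution factor, then divide by the suspension volume in those wells.
8. Check against plate counts over several dilutions, and run supernatant (1,000 × g, 15 minutes). It should show few doubles and about as many singles as the suspension. Some singles reflect natural autolysis, but a surplus in the suspension suggests handling damage.
9. Include a premixed sample to measure its bias, since the size of the gain over very fast premixing is not established.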